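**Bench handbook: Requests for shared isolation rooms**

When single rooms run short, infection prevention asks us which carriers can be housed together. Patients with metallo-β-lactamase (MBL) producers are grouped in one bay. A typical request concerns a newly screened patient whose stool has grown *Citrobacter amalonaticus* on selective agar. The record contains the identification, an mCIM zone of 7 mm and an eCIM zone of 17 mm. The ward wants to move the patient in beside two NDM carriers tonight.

Advise separate precautions until the enzyme is confirmed, because a mistaken label could expose this patient to NDM producers.

1. Mark both carbapenemase and class as unconfirmed. At the test's heavy inoculum, a chromosomal class A enzyme can consume meropenem, and EDTA may restore the zone by suppressing the bacteria. This explanation rests on limited evidence involving SED-1 in *C. sedlakii*, so test each isolate.
2. Order carbapenem and ceftazidime-avibactam MICs with carbapenemase PCR, since selective growth does not demonstrate resistance. A resistant isolate with an MBL gene can be placed under the usual policy.
3. Keep precautions even if MICs are low, PCR is negative and ceftazidime-avibactam is active. A real MBL such as IMP-27 can give all three findings.
4. Compare imipenem with imipenem-relebactam in the mCIM, alongside serine and MBL controls. Relebactam spares MBLs, so zone recovery points to a serine enzyme.
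5. Sequence anything unresolved, because PCR panels miss some carbapenemases. Consider ending precautions only once inhibitor testing or sequencing is complete.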